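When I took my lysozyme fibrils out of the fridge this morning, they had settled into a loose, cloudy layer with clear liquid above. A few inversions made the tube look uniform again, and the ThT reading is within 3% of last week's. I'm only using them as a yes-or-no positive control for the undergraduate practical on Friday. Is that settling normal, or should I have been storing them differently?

That settling is normal, and the fridge is a fine place for them. Lysozyme fibrils tangle into loose clumps that sink over a few days. Yours resuspend easily, and a 3% difference in ThT is within ordinary pipetting variation, so they're ready for Friday.

Keep them tightly capped at 4 °C in their present buffer. There's no need to sonicate them, and I wouldn't freeze them, since freezing and thawing can change how they clump.

On the day, let the tube reach room temperature and invert it until it looks uniform. Make an aliquot for each group, plus a couple of spares, remixing the stock as you go. Ask the students to flick their tube just before pipetting, because anyone who samples the clear top layer could get a negative result from their positive control.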